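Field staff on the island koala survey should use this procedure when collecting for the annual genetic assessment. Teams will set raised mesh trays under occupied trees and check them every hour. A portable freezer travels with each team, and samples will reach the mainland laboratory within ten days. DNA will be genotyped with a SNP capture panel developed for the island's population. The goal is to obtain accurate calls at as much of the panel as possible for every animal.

The decisive work happens at the tree, where the pellet is washed and only the wash is frozen. This leaves roughly a sixth of loci uncalled, close to tissue. Freezing untreated pellets for later shaving leaves roughly two thirds uncalled, and air-drying them first helps little.

1. Before setting out, dispense 800 µL of CD1 lysis buffer into each 5 mL tube. Use the PowerFecal Pro kit, as the advantage is established with that kit.
2. Select an intact pellet from the tray and get it into a tube within two hours of defecation. Pass over old pellets on the ground, for which the benefit has not been shown.
3. Cap the tube, invert it 10 times and remove the pellet. Treat this as a single action, since it is not known which part matters. Buffer alone is insufficient, and freezing an unshaken pellet in it forfeits about half the loci.
4. Freeze the wash at −20°C immediately. Mark the date on it, because extraction is due within a month.
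5. In the laboratory, transfer the liquid to the kit's first step. For lysis, incubate at 65°C for one hour and vortex for seven minutes at maximum speed.
6. Complete the extraction, elute in 100 µL and concentrate to 50 µL for genotyping.
7. Grade each sample by its fraction of uncalled loci. A high DNA reading may simply reflect bacteria and leaves.
8. Verify accuracy against tissue or another pellet from that koala. Washes normally match tissue almost perfectly, but there is limited evidence of substantial, unexplained disagreement even with a good call rate.

If a team cannot wash, it should swab the fresh pellet and freeze the swab, or freeze the pellet in 800 µL of 95% ethanol. For ethanol samples, remove the thawed pellet, spin the liquid and extract the sediment. Both alternatives leave about a third of loci uncalled. Swabs sometimes fail badly and ethanol varies between animals, so wash whenever you can.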